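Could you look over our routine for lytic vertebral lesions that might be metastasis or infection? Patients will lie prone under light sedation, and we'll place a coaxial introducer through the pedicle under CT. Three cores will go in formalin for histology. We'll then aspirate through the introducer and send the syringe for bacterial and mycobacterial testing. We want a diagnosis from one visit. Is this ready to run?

Nearly. What I'd question is giving each specimen a single job, so that the whole search for tumour rests on one of them. It feels efficient to ask only the more sensitive method. But a ranking tells you how often each method fails, and nothing about whether they fail in the same patients. If they don't, dropping the runner-up throws away diagnoses.

In your plan, tumour cells that reach the syringe but not the cores will never be seen. That metastasis would be reported as benign or nondiagnostic, and the patient might face another biopsy or weeks of needless antibiotics.

In coaxial lung biopsy, a cell block from the final aspirate does worse than cores alone, yet using both roughly halves missed cancers. That evidence is retrospective, and the reason is unknown, so for bone I can offer only a suspicion.

To test it, agree minimum volumes with both laboratories. Keep the microbiology portions sterile and unfixed, and put the remainder in formalin for a paraffin cell block, even when the cores look good. No further needle is needed. Have the specimens reported separately, act on malignancy in either, and keep pursuing suspicious negatives. Once final diagnoses are in, divide the cancers found only by cell block by all confirmed cancers to get your added yield.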